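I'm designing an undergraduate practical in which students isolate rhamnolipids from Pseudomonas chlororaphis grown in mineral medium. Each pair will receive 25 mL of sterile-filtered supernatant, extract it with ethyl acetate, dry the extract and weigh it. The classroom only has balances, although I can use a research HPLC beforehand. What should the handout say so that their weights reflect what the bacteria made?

Specify a metered pH, provisionally 3.0, and have students bring any HCl overshoot back with NaOH before adding solvent. Writing "pH 3 or below" invites trouble. Overdoing the acid, like skimping on it, promotes a band between the liquids that apparently captures product and can easily halve the yield.

That target is borrowed from P. putida and is approximate even there, so rehearse with three aliquots apiece at pH 2, 3, 4 and 5. Run the original supernatant and both separated layers on the HPLC, multiplying each concentration by its measured volume. Print the pH giving the thinnest band and the highest ratio of rhamnolipid in the solvent to rhamnolipid at the start. Don't judge by the water, which can be almost empty even after a bad extraction.

In rehearsal and in class, use 5 mL of ethyl acetate per 25 mL, shake for half an hour at room temperature and roughly 250 rpm, and centrifuge. Students should dry only the clear upper layer, keep any band, and flag their weight as probably low whenever that band is substantial.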